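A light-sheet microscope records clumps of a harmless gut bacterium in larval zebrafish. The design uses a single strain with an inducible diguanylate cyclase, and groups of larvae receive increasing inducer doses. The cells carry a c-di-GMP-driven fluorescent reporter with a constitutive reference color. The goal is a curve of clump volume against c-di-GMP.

Raising the dose raises both c-di-GMP and reporter production, so clump volume reflects both. If heavy reporting disrupts clumping, the top of the curve is unreliable on both axes, however well the sensor works in culture. Therefore, measure volumes in separate larvae whose bacteria have constitutive GFP as their only label, matching inoculum, inducer and timing. Compare volume, number and compactness with the sensor larvae at every dose, highest signal first. Accept sensor ratios only where these agree. No threshold for disruption is known, and this sensor may pass throughout.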